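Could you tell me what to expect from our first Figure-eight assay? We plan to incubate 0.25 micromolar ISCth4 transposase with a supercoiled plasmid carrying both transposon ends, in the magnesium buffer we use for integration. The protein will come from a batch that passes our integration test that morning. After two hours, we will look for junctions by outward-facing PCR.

Dead protein is the usual fear, but your morning test covers that. I am more concerned that you are relying on one step of a reaction to tell you the conditions for another. Successive steps can ask different things of a substrate, so what helps one may obstruct the next.

Here the borrowed condition is supercoiling. Expect no junction band, which could persuade you that a working enzyme cannot join its ends.

ISCth4 integrates faster into supercoiled targets, yet gives detectable Figure-eight junctions on linear donor and not on supercoiled donor. Hindered DNA bending may be responsible, though that is untested. Cut your plasmid once in the backbone before adding protein, leaving both ends and their flanks intact. Make this your main reaction, with an equal amount of supercoiled donor alongside for comparison, and include a no-protein control. Look for the band in the linear reaction.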